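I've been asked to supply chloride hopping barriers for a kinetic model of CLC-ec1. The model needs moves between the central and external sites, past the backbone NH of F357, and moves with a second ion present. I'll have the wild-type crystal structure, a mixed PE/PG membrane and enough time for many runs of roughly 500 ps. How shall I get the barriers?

Assigning one barrier to a hop presumes that everything else averages out while I measure it. If the site has two long-lived shapes, there are really two landscapes, and brief runs splice pieces of them together. Nothing in the distribution of the moving particle's position need betray the splice.

F357 gives this site two such shapes. Once I've protonated E148 and moved it out of the external site, I should expect barriers of a few kcal/mol with χ1 near −160°, and near −70°, something over ten, though those sizes may depend on the force field. An uncontrolled blend could also lose the doubly occupied well. I would hand over a scheme with a state missing and rates wrong by orders of magnitude.

I must therefore treat the ring as controlling the ions through its backbone, even though it never contacts them. After checking the other lining residues' torsions, I'll make one umbrella map restrained near −160° and another near −70°, biasing each ion separately at 0.5 Å intervals and 20 kcal/mol/Å². Each barrier will go to the modelers with its rotamer attached, and I won't subtract energies across maps, since their zeros are independent. To connect the two sets of states, I'll compute the χ1 free-energy profile at every fixed occupancy in the model, including the empty pore. I'll launch each profile from both rotamers and treat any disagreement as unfinished sampling.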